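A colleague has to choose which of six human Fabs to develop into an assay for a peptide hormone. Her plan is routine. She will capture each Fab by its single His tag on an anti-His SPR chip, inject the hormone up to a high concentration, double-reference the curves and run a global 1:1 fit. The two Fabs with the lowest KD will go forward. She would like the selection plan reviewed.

The telling detail is a small peptide binding Fabs held by one His tag. Some such pairs give association signals that turn downward at high concentrations, even after double referencing. A 1:1 model cannot follow that decline, so her ranking could mislead. She should inspect the highest concentrations, cut before any downturn, and fit each rise to y = Beq × (1 − exp(−kobs × t)). The slope of kobs against concentration gives kon. She should then fit dissociation separately for koff and advance the two Fabs with the lowest koff/kon.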